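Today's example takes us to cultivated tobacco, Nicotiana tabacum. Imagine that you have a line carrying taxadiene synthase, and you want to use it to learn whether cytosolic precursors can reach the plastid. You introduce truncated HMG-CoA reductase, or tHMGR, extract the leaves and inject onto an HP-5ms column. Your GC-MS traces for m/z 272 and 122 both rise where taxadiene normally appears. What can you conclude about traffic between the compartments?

First, put tHMGR into wild-type plants and see whether you get that peak with no synthase at all. You want four groups altogether: empty vector, synthase alone, tHMGR alone, and both together.

Here is why. In the related species Nicotiana benthamiana, HMGR raises a native compound, and the truncated enzyme raises it far more. It elutes about a tenth of a minute before taxadiene on this column, and it shares m/z 272, 257, 122 and 107. You can get an impressive peak with no extra taxadiene. Its structure is unknown, and I cannot tell you whether cultivated tobacco behaves the same way. Your control will tell you. An internal standard or more replicates will not, since the treatment itself would be producing the impostor.

Second, record whole spectra, say from m/z 30 to 300.

Third, lay the traces for 218, 203, 175 and 147 over those for 272 and 122. Those four are the telltale ions in benthamiana. Walk through the peak, paying most attention to its rising side, and compare each spectrum with reference taxadiene and with your tHMGR-only extract.

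Fourth, if you find two compounds, combine the synthase-only and tHMGR-only extracts in one vial. Work on the oven program, or try another column, until that mixture resolves. Then rerun your samples and integrate just the taxadiene.

Fifth, if they will not come apart, write "undetermined." You may be tempted to subtract the control, but you do not know that the other compound stays constant when the synthase is present.

Finally, believe an increase only when the separated peak is larger, matches taxadiene across its spectrum and vanishes without the synthase.

Now you may discuss compartments. The native synthase sits in the plastid and feeds mainly on the methylerythritol phosphate pathway, while HMGR supplies the cytosolic mevalonate pathway. Some exchange is possible, but you must establish what is in the peak before arguing for it.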